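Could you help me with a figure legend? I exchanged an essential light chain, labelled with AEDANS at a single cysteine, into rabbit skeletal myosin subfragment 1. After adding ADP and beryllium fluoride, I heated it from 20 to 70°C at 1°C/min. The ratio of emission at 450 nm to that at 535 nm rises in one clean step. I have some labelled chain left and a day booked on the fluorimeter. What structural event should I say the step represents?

Steps like this arise when the dye changes surroundings, and leaving the heavy chain is one such change. The free light chain supplies its own environment, which can give bluer emission, so the direction does not establish burial in denatured protein.

Use your day to compare spectra of the leftover chain and the complex at 20°C in identical buffer, exciting at 365 nm. Then run the chain alone through your ramp. If it is already bluer and its ratio stays flat, write "probable light-chain release". Regulatory-domain melting likely accompanies this, which calorimetry can help check.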